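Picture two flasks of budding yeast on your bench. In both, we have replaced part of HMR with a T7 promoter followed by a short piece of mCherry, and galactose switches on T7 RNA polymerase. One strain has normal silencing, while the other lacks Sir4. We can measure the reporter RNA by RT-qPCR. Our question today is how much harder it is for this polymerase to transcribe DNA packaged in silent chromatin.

Your answer depends enormously on how long the polymerase has been there. Many of you would grow both flasks on galactose from the outset. But thousands of polymerase molecules would then be trying one promoter for generations, and silencing leaks. Perhaps they slip in during replication, though we do not know. You would see a fewfold effect and miss an early block of a hundredfold or better.

So withhold galactose, even from the plates. Grow the cells on 2% raffinose to an OD600 of 0.7, take a sample, and only then add 2% galactose. Sample again at half an hour and at one, two, four and eight hours. Expect the mutant to climb quickly while the normal strain creeps up.

Now normalize mCherry RNA to a control transcript and divide mutant by normal. Do this at around two hours, once your curves confirm that one is high and the other nearly flat. Check that both strains made equal polymerase, and use polymerase-free cells to judge background. Finally, write the hour beside your answer.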